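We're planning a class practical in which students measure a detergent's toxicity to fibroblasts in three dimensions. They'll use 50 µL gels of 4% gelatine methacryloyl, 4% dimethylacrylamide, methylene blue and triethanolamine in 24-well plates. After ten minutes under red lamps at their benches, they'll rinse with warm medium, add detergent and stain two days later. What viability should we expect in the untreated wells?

Even your untreated cells will meet a reactive chemical, the one their gel is built from. When curing is short, a liquid turns solid with much of its monomer unspent, and the cells inside continue to be dosed until that has been washed away.

Here the dose comes from dimethylacrylamide, most of which may still be free at rinsing. At 4%, with a room-temperature cure, expect only around a third of the cells to live, though your line may differ. Students would have little range left for a dose-response curve, and might charge those deaths to their technique.

You can improve on this, because the monomer's toxicity falls steeply with cooling, probably as uptake slows. On limited evidence, curing at 4 °C roughly doubles survival at your concentration. Rushing to a warm rinse won't protect them enough. Cut the dimethylacrylamide to 2%, run the lamps in a 4 °C enclosure, and move each gel to a dish for two ten-minute washes in 3 mL of medium at that temperature. Renew the medium before incubating. Expect a dip to about two thirds viable on day one, with recovery by day seven, so add the detergent then. Have everyone chill for the same time, and measure stiffness during your rehearsal, as some of these gels cure stiffer after cooling.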